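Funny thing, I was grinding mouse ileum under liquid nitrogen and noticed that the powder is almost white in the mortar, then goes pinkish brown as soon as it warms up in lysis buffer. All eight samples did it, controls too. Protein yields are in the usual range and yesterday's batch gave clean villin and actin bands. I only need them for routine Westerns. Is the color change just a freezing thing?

Yes, it's just a freezing thing. Finely ground frozen tissue scatters light from all its tiny ice and air boundaries, much as snow does, so it looks nearly white. Once it thaws and wets, the scattering drops and you see the tissue's own pigments, mostly hemoglobin from residual blood.

With normal yields and clean villin and actin bands, you can carry on as you are. Just keep getting the powder into cold buffer with protease inhibitors before it thaws, since ileum is rich in proteases.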